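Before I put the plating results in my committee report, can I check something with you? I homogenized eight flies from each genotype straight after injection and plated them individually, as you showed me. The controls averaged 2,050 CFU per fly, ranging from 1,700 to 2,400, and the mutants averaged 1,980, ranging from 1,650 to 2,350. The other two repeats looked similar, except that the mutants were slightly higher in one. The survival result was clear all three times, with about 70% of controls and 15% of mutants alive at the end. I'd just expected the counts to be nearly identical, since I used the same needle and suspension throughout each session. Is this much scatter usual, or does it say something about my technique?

That scatter is entirely usual, and your technique looks good. Every fly is within about 17% of its group mean, which is tight given that injection volume, homogenization, dilution and plating all add variation. Counting 100 colonies carries about 10% sampling error alone.

The means differ by only about 3%, and the direction flips between repeats, so starting dose doesn't plausibly explain 70% versus 15% survival. Nothing needs repeating.

For the report, plot individual flies with their means, marked by repeat, beside the survival curves. You could write, "Initial bacterial loads were similar between genotypes in three independent experiments (representative means of 2,050 CFU per control fly and 1,980 per mutant, eight flies each)."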